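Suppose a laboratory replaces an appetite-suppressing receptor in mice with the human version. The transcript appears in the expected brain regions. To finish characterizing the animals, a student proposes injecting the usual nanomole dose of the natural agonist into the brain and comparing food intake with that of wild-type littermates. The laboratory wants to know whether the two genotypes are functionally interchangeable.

**Question 1. Would matching responses settle the matter?**

No. They would exclude complete loss of function, but abundant agonist can compensate for poor sensitivity. The animals might match after injection yet respond differently to the amounts their own neurons release.

**Question 2. How should the student choose the treatments?**

She should test three- to fivefold dilutions in wild-type mice and select about the lowest that consistently reduces eating. Both genotypes then receive vehicle, that dose and five times as much of the same ligand, which serves as a positive control. With human MC4R, for instance, a defect may be visible around 40 pmol of α-MSH and gone by 200 pmol. Those values rest on sparse evidence, and each receptor needs its own dilution series.

**Question 3. How should she read the outcome?**

She should normalize intake to each animal's baseline and test whether the genotype difference depends on dose. A gap that closes at the higher dose points to lost potency. No response at either calls for a potent synthetic agonist and an examination of trafficking. Maximal responses throughout mean she must go lower.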